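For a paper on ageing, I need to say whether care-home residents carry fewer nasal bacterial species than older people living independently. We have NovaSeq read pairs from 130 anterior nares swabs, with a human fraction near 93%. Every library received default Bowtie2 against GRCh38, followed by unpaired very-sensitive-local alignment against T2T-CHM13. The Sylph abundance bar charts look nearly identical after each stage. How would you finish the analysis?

Rare species count as much as dominant ones towards richness, yet their detection depends on very few reads. Your bar charts can therefore stay steady while the second pass removes something like two-thirds of the species. Alignment settings drive this effect, so going back to GRCh38 is unlikely to help.

From the same securely stored inputs, build two T2T-CHM13 datasets. Use default end-to-end alignment for one and `--very-sensitive-local` with unpaired mates for the other, retaining a pair only if neither mate aligns. Hold the Sylph database and options constant. Each swab's fractional loss is 1 − (sensitive count / default count).

Now compare residents with independent adults within each dataset, and put both estimates in the paper. Uniform filtering alone is insufficient, because one group may carry more species near the detection limit. If the difference appears under only one filter, say that it depends on processing.

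Whether the missing species are real remains unresolved. For any that matter, align discarded reads to bacterial and human genomes. Full-length matches across the bacterial genome suggest true loss, while better human matches suggest an artefact.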